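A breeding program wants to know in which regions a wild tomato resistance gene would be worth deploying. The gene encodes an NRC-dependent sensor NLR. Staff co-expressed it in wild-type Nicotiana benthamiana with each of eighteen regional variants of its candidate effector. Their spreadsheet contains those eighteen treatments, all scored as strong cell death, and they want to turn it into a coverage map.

Each score records helper activation. That can come from the sensor detecting an effector, or from the foreign sensor triggering N. benthamiana's NRCs unprompted. The second route kills whichever variant is present, so these scores cannot yet establish coverage.

To expose that route, express the sensor alone in wild-type and nrc2/3/4 plants. Death confined to wild type implicates resident helpers. Weaker expression may leave the mismatch active, so use the knockout. Signaling then needs a replacement, so select a wild tomato NRC that supports a known sensor and effector pair but stays quiet with this sensor. Co-deliver helper, sensor and each variant, and map only effector-dependent death.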